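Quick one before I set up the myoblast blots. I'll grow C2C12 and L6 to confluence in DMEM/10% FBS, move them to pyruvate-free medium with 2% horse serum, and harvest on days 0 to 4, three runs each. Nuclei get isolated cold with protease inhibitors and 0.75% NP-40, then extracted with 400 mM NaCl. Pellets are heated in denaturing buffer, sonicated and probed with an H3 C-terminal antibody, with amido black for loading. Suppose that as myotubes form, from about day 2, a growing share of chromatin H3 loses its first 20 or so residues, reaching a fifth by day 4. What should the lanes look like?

Losing 20 residues removes about 2 kDa and leaves both the histone fold and the C-terminal epitope intact. Nucleosomal H3 resists 400 mM NaCl, so I expect both forms to stay in the pellet and be detected.

Could the medium switch cause clipping through stress alone? It would need to affect a substantial share of cells to rival a fifth of all H3. Yet 2% horse serum is routine for these lines, and glucose and glutamine remain available without pyruvate, so I think that unlikely. A band rising alongside fusion would favour differentiation, although timing alone cannot prove the cause. I also consider cleavage during extraction, but cold handling and inhibitors should keep it minor, and lysing one dish directly in hot SDS would check it.

On a roughly 15% gel, I expect a single H3 band at about 15 to 17 kDa on days 0 and 1. A faint second band, about 2 kDa lower, should appear around day 2 and strengthen through day 4 in both lines. By then the upper-to-lower ratio should be about 4:1 on an unsaturated exposure, with summed H3 signal and amido black loading roughly constant.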